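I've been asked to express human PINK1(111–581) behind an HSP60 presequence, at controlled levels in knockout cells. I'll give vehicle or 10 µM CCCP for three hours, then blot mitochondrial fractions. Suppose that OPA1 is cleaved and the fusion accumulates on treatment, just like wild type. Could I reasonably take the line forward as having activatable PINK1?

The obvious worry is that the band is endogenous PINK1, but these are knockouts.

I would still be inferring function from presence, which misleads when a protein arrives yet misses an activating step. Directly anchored PINK1 can pile up without detectable ubiquitin or Parkin phosphorylation, probably because it never engages the TOM import complex. Reports disagree, so I would test any such fusion.

Mine, though, has a presequence that feeds it into TOM, and it retains both the helix from Ile111 and the C-terminal extension. This very design is known to activate on depolarization. The ordinary reading holds, and I'd take the line forward as planned.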